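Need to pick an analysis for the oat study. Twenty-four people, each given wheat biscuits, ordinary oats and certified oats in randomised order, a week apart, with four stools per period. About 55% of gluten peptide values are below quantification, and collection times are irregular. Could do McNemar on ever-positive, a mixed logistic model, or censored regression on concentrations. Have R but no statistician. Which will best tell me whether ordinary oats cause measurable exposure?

I'd use an exact McNemar test on ever-positive, with ordinary versus certified oats as the single primary comparison. It answers your question directly, copes with values below quantification and is easy to defend without a statistician. Wheat serves as your positive control.

Define positive beforehand as any stool at or above the quantification limit within a fixed window, say 12 to 96 hours after eating. Make the paired two-by-two table and run mcnemar.exact from the exact2x2 package. Report both proportions and the paired difference with its confidence interval, which mcnemarExactDP provides.

The weakness is power, because only people whose results differ between the oats count. You need at least six, all in the same direction, to reach a two-sided p below 0.05, so a null result won't show that ordinary oats are safe.

Mixed logistic regression is a good secondary analysis, and more informative if many people are positive on both oats. In lme4, use glmer(positive ~ food + period + timebin + (1|id/period), family = binomial), with period as a factor and two or three time bins. Censored regression is better for estimating how much higher concentrations are, but with 55% censored it leans heavily on distributional assumptions.

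Before testing, plot each person's results against time and check that sampling times are similar across foods. After grams of wheat gluten, peptides can reappear a week or more later, even following negative stools, and mimic a small oat exposure. How long this lasts is uncertain, so mark positive periods of either oat directly after wheat as indeterminate. Run the analysis counting them first as positive, then as negative, and report both. If the conclusion changes, say that wheat carryover can't be excluded. If dosing isn't finished, allow a cautious two weeks after wheat and require negative stools.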